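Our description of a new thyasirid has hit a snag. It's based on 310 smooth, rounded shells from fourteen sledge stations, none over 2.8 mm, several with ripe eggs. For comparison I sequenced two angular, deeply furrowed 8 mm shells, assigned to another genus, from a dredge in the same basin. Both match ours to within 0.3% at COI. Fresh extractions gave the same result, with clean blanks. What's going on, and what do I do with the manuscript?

Most likely they're one species, and yours aren't full grown. Thyasirids can keep growing after maturity, becoming more angular and furrowed. Sledges skim the surface, so all fourteen stations could have missed large animals, perhaps because they burrow deeper or are rare or patchy. Less likely are distinct species sharing mitochondria, or a tissue mix-up, which fresh extractions wouldn't expose.

Hold the manuscript. The quickest check is to compare prodissoconchs and trace the large shells' growth lines at 2 to 3 mm to see whether they once looked like yours. Look for intermediates in dredge or trawl samples that dug deeply, including lots filed under the other genus. Then verify the vouchers, sequence a nuclear marker such as ITS2 in both forms, and check the named species' types, since your large shells could be misidentified.

If everything matches, recast the paper as a redescription covering growth and early maturity. If they're one unnamed species, base the diagnosis and genus on the whole growth series. Consistent nuclear and shell differences at equal size would support your species. If it stays ambiguous, publish without a new name.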